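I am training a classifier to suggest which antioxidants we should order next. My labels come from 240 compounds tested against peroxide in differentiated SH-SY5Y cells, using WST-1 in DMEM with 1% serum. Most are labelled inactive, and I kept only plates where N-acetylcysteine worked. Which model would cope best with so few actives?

Retest a varied subset of inactives before training anything. DMEM with 1% serum can hide protection, and N-acetylcysteine works regardless, so your filter cannot validate those labels. Move cells a day early into serum-free, phenol red-free Neurobasal-A with 0.4% antioxidant-free B27 and antibiotics. Compare with DMEM at matched injury, adding compounds and peroxide together for 24 hours without pretreatment. Evidence is limited to carnosic acid in one laboratory, so include it at 5 µM as your check. If inactives start protecting, rescreen the rest and label by medium and injury level.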